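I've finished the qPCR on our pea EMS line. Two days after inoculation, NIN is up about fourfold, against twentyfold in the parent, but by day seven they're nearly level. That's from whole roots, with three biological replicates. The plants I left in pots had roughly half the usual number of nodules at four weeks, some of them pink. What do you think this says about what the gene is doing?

My best bet is that the gene is needed for efficient early signaling or infection, with your allele weakening or delaying that step. Low NIN at day two and fewer nodules fit that, while the pink ones show that later development can succeed. It could be a weak allele of an essential gene or the loss of a partly redundant one.

I would consider these explanations, in order:

- Nod factor signaling may be weaker. That predicts reduced NIN within hours, before threads form, and fewer infection sites.
- Infections may start but abort. That predicts a fairly normal initial response, followed by many curled hairs with stalled threads.
- Primordia may start slowly. NIN is also expressed in dividing inner root cells, so this could lower the signal despite plentiful root hair infections.

The day seven convergence need not mean recovery. The parent may be damping new infections through autoregulation while the mutant keeps trying. Whole roots also cannot distinguish fewer responding cells from less expression per cell, so these data do not yet place the gene upstream of NIN.

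The most useful next experiment is to inoculate about ten plants per genotype per harvest with lacZ-marked Rhizobium leguminosarum bv. viciae. Count microcolonies, threads and primordia at days 4, 7 and 14. Alongside, measure NIN and ENOD12 at 6, 24 and 48 hours in just the susceptible zone, with mock controls. If the counts are ambiguous, a Nod factor dose response tests signaling independently of infection. A suboptimal rhizobial partner can exaggerate a weak allele's early delay. That may not apply in pea, but before assigning a stage, repeat the counts with a second strain that is highly effective on the parent.

Before sowing, compare the uninoculated delta Ct values you already have, because a higher mutant baseline would shrink its fold induction. Check nodule numbers against root size too, since smaller roots carry fewer.

I would also start a backcross now. EMS lines carry many mutations, and you need the NIN and nodule phenotypes to segregate together before attributing both to one gene.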